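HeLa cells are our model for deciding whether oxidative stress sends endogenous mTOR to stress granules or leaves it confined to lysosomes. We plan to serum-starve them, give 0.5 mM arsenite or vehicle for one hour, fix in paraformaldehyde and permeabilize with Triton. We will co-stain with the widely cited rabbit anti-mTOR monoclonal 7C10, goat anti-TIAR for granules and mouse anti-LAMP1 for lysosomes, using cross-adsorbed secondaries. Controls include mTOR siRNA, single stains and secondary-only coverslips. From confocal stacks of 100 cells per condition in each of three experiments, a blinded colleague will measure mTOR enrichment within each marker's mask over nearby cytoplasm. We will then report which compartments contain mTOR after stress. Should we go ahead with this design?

The claim at stake is which compartments contain mTOR, so an unstained granule has to be as trustworthy as a bright one. Could a bright one be false? Granules can attract antibodies nonspecifically, and TIAR fluorescence could leak between channels. However, siRNA in stressed cells, single stains and secondary-only coverslips address those possibilities. Neighboring lysosomes could blur into the granule mask, but LAMP1 in the same stack makes that recognizable.

Would serum starvation erase the lysosomal reference? Recruitment there depends mainly on amino acids acting through the Rag GTPases, and serum-free medium still contains amino acids. I can set that aside.

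What would an unstained granule mean, then? 7C10 is well established for showing lysosomal mTOR, but it recognizes one small site near the C-terminus of a very large protein. In a granule, mTOR could have different partners or a different conformation, within a dense mesh of protein and RNA that paraformaldehyde locks together. Triton opens membranes without undoing those cross-links. If that one site is covered, I would see bright lysosomes and empty granules even with mTOR in both.

Would any control reveal this? Knockdown shows that the visible signal is mTOR, but a hidden pool has no signal to lose. TIAR staining shows that an antibody can reach TIAR, which says little about a particular surface of mTOR. Three hundred blindly measured cells would all share the same blind spot. Every control could therefore pass while the conclusion of lysosomal confinement was wrong.

I would go ahead only after adding a second antibody against a distant region of mTOR, validated with the same siRNA in arsenite-treated cells. If the two disagree, I would settle it with fluorescently tagged endogenous mTOR. I cannot say that masking will occur, but I am confident the present design would miss it, and a negative result with 7C10 alone supports only the statement that this antibody detected no granule enrichment.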